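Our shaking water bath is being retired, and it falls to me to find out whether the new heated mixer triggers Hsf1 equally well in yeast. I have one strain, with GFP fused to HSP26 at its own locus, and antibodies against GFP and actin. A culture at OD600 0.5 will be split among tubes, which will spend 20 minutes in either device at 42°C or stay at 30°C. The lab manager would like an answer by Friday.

Is one strain enough? It would not be if I were comparing different kinds of stress. Hsp26-GFP can show glucose starvation while hardly moving with peroxide, and a synthetic heat shock element driving lacz can have the opposite blind spot, even though heat induces both. A survey like that needs both types, each tested against each treatment, with no requirement that they agree.

Here the two devices deliver the same stress, and it is heat, which Hsp26-GFP reports well. At OD600 0.5, I am also clear of the high basal Hsp26 of stationary phase. Building a second reporter would add nothing to this decision.

So I will use the strain I have. I will normalize GFP to actin, divide each heated value by its matched 30°C value, and compare the devices over three independent cultures. Labs have had mixed experiences with reporter behavior, so I will look for clear induction in the water bath lanes as my own check. If the mixer gives comparable induction, we can switch.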